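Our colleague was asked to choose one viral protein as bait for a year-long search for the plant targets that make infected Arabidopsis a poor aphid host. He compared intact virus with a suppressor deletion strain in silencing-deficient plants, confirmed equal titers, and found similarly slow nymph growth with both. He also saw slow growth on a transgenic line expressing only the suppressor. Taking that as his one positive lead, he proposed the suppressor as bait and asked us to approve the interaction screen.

The screen is worth running only if its bait triggers the response found in normal infection, and none of these weights establishes that. Aphids grow slowly both when deterred from feeding and when harmed by what they ingest. The host mutation can switch between these causes, so his two infections may differ completely despite equal growth. The transgenic line might likewise display an activity that normal infection keeps in check. We recommend the following work before choosing.

First, repeat the mock, intact and deletion treatments in wild-type and mutant plants, with titers verified. Weigh a minimum of 24 day-old nymphs per treatment before and after five days, and express growth as (ln final weight − ln initial weight)/days. Rehouse every group on healthy wild-type plants and measure growth again, judging recovery against rehoused mocks of the same original host genotype.

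Next, obtain 12-hour electrical penetration graphs from around 15 additional adults per treatment. Compare phloem ingestion with the corresponding mock over the whole recording and each half, since effects may appear late. Reduced ingestion and subsequent recovery point to deterrence. Normal or increased ingestion and no recovery point to toxicity. Anything else, including recovery after heavy feeding, is ambiguous. Measure any suspected deterrent, and see whether plants deficient in its synthesis lose the resistance.

Then make the comparison on which the choice depends: which treatment shares the mechanism of intact virus in wild type? If the deletion strain does at restored titer, the trigger lies elsewhere, even if the suppressor helps the virus accumulate. A different mechanism confined to intact virus in the mutant would be a latent suppressor activity, and he could spend his year pursuing the wrong targets.

Finally, apply the same assays to plants expressing candidate proteins alone and in pairs, including any overlapping product shortened by the deletion. Choose a bait that reproduces the normal mechanism and is not cancelled by a partner.

Support for this approach is limited to one ecotype and aphid clone, and effects depend on virus strain, so his own assays must decide. They will not identify a toxin or establish effects on transmission.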